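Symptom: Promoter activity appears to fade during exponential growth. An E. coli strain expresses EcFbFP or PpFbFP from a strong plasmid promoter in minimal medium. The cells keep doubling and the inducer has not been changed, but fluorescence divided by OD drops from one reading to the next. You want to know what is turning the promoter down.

Likely cause: The promoter may be steady. Under these conditions, both reporters can lose signal per biomass, especially on glycerol. Degradation contributes, and flavin shortage is an unproven second explanation. Normal growth does not exclude the problem.

Remedy: Replace the reporter with iLOV, and make a YFP or GFP control with an identical promoter, vector and host. Grow them aerobically beside the original strain, on your carbon source, at several inducer levels. Read flavin reporters at 450 nm excitation and 495 nm emission. Subtract the fluorescence/OD of nonexpressing cells, then compare the slopes of ln(corrected ratio) over the period when ln(OD) is linear. Blame the promoter only if the control falls too.

If they disagree: Run a Western blot on equal biomass from three exponential-phase times. Fading bands suggest degradation or reduced synthesis, while constant bands suggest incomplete flavin loading. Adopt a reporter or condition that matches the control. A degradation tag will not help.

Limits: The evidence covers one strain and one strong promoter, so let your own control decide.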